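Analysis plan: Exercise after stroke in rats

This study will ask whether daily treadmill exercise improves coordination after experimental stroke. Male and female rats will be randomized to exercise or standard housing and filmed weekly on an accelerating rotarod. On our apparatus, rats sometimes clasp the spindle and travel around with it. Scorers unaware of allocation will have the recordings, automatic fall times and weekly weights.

Each trial will be divided at the first complete passive rotation and will continue until a fall or 300 seconds. Exercise might chiefly improve holding on. Fall latency alone would invite crediting that to coordination, while ending trials at the rotation would obscure the benefit.

Scorers will record total time, rotation count and walking time, which runs to the first rotation or, without one, to the finish. Remaining time equals total minus walking. Rotation-free and capped trials will be identified.

All four outcomes will be modeled by treatment and sex, with trials repeated within rats. We will present the total mean difference as the sum of its walking and remaining components, bootstrapping whole rats if zeros are common.

Longer walking will be considered consistent with better coordination. Later falls with more rotations but similar walking will suggest greater capacity or motivation to cling. Walking will be declared unchanged only if its confidence interval excludes a meaningful effect, and strength claims will require weight checks and grip testing. If rotations prove very rare, fall latency will suffice.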